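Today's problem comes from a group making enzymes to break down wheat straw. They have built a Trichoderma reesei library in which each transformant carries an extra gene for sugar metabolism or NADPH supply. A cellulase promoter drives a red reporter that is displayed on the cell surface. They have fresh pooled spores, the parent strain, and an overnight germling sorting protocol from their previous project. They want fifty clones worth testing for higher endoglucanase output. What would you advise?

I would tell them to change when they look. A germling induced for 13 hours is hardly secreting yet, so its metabolism probably keeps up easily. Give it extra capacity and it may glow exactly like the parent. You want to compare these cells after days of induction, when demand is high.

By then, of course, you have tangled mycelium, so you turn it into protoplasts. You might expect that stripping the wall would take a surface reporter with it, but enough fluorescence remains to sort on.

Take the parent through every step alongside the library. Start the spores in minimal medium with 2% glucose, and give them 24 hours at 28 °C. Move one-tenth volume into minimal medium with 2% microcrystalline cellulose, and shake for 72 hours at 160 rpm.

Next, collect the hyphae. Digest them at 30 °C with 10 mg/mL lysing enzymes plus 1 mg/mL cellulase in osmotically stabilized buffer, until you see plenty of protoplasts. Filter away hyphae and cellulose, and keep the cells in about 1 M sorbitol.

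Run at low pressure and look for a bright tail that the parent lacks. If you see none, try a later harvest before giving up. Put the brightest cells one to a well in minimal medium with 2% glucose and 1 M sorbitol. Only about a third will live, so collect 150. Shake gently for 96 hours at 28 °C, then spot 10 µL on potato dextrose agar for spores.

Be aware that the evidence is slim. The timing explanation is a hypothesis, 72 hours is only a starting point, and we don't know where the remaining fluorescence sits. So measure secreted endoglucanase in flasks around day five. Express it per unit of mycelial protein, since cellulose confounds dry weight. Compare against a marker-matched parent, because an auxotroph can flatter your clones, and add random picks to learn whether sorting enriched anything.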